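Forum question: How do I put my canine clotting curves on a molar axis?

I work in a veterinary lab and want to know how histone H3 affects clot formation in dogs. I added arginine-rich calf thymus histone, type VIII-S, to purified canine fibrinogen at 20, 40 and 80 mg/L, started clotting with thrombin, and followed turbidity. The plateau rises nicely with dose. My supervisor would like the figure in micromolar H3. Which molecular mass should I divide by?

Best answer: Relabel the axis "mixed core histones (mg/L)" and put the lot number in the legend. "Arginine-rich" describes amino acid content, a description that also fits H4, and core histones purify together. Expect type VIII-S to be mostly H4 and H2 variants, with little H3. Dividing by the mass of H3 would inflate its dose and credit it with effects the other proteins may cause. To answer your H3 question, repeat the curves with recombinant or individually purified H3.

That expected composition rests on one laboratory's evidence, so check your bottle and trust what you find. Run tryptic LC-MS/MS, pooling variants by family and counting shared peptides once. Confirm by 15% SDS-PAGE or quantitative immunoblot against purified standards, since the short tryptic peptides of H3 can be undercounted.

With a measured H3 mass fraction f, you can state µM H3 = f × total mg/L ÷ 15.3, although the response still belongs to the mixture. Your rising plateau cannot confirm identity, because turbidity effects vary too much to distinguish histone fractions.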